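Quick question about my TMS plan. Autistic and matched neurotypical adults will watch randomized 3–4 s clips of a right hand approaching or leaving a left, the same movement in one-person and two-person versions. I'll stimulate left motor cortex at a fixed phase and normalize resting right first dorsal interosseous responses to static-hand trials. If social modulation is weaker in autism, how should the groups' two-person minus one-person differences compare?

I'm measuring how much watching a right hand changes excitability in the observer's corresponding muscle, so left motor cortex and right first dorsal interosseous are a sensible pairing. Subtracting one-person from two-person responses should isolate what the social context adds, which I would generally expect to be extra facilitation.

My first concern is that motor resonance tracks observed finger movement and effort. If the two-person clips involved more index finger activity, that could look like a social effect. But the movement is the same in both versions and the pulse arrives at a fixed phase, so only small filming differences remain. Both groups also see the same clips, so a shared stimulus effect largely cancels between them. To change the answer, a residual mismatch would have to be substantial and affect the groups differently by about as much as the social effect itself. That seems unlikely here.

I also wonder about normalization, since the groups might respond differently to a static hand. Each person's two conditions share a denominator, so this rescales their difference without changing its sign. It would take a large systematic baseline difference to erase the group contrast, and I have no particular reason to expect one. Randomized order also spreads any excitability drift across the conditions.

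If social modulation is weaker in autism, I expect the two-person minus one-person difference to be positive in neurotypical adults and smaller, closer to zero, in autistic adults. The test is the group by social context interaction on the normalized responses. The autistic group need not show a reversed difference or lower responses overall, since ordinary resonance to the movement could be intact.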